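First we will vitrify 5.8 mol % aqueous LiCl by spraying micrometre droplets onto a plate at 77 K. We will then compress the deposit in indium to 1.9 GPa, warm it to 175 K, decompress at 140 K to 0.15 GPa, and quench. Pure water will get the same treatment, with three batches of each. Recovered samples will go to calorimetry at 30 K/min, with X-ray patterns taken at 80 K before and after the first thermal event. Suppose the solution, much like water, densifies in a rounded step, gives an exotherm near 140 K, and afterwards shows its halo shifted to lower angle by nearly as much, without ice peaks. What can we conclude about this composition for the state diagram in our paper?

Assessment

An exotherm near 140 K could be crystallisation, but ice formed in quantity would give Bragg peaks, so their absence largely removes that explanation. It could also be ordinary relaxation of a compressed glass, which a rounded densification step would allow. Does anything else you would measure exclude that? A glass compacted under pressure and quenched stores both excess density and enthalpy. Once warming makes it mobile, it expands and gives off heat, and its halo moves to lower angle. A true transition also needs mobility, so the two could occur at similar temperatures. Your two patterns show how far the structure travels, but cannot show whether it jumps or drifts.

The composition gives further reason for doubt. With about sixteen waters per LiCl, much of the water sits in hydration shells, and the remainder may be unable to switch cooperatively into an open network. That makes me lean towards relaxation, though counting waters cannot locate a boundary, and experimental results on whether such glasses merely relax are mixed.

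You can conclude that the densified glass expands without detectable crystallisation, but I am confident that these observations do not establish polyamorphism. Mark the point provisionally as relaxation, and collect patterns about every 2 K through the event, looking for coexisting halos. Since broad overlapping halos can imitate drift, also check whether the dense and expanded states have distinct glass transitions or share one.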